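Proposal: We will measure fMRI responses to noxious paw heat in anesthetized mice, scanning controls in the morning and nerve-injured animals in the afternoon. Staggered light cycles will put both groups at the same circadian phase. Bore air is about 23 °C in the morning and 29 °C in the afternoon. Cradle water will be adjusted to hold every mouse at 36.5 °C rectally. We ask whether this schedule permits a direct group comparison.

Review: Readers will raise circadian variation in pain sensitivity, which the staggered lighting handles. I would question the use of a single heated surface to equalize core temperature in different surroundings. Fixing the inside of a body transfers the variation to the heater. As the air cools, more heat must cross the same small area, so that area gets hotter.

The morning controls will therefore have hotter bellies than the injured mice, despite identical rectal records. Sustained noxious heat may inhibit responses to stimuli elsewhere. If it does so here, it would probably depress the controls more, and the difference would be read as injury-induced hypersensitivity. That consequence is untested in fMRI, but this design couldn't exclude it.

Interleave the groups, and also deal with the heat itself, since interleaving would only share it out. Even in air at 28 °C, a conventional cradle can put the skin interface at 44–47 °C with the back near 35 °C, and nociceptors begin firing around 40–42 °C. Before fixing the schedule, use fiber-optic probes calibrated in the magnet to measure over the pipes, at mid-trunk and at the front, at both times of day. Report each site separately. If any exceeds about 39 °C, move to a heated enclosure with air near 36 °C for every session.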